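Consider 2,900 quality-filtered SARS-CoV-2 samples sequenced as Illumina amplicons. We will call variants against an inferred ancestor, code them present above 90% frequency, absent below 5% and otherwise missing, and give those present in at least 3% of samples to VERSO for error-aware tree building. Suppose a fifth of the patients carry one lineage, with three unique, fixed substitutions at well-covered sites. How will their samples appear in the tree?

A fifth of your set is about 580 samples, assuming one per patient, and the 3% filter requires only 87. All three substitutions will therefore reach VERSO comfortably, provided they are called present.

The frequency cutoffs could matter, since a strict threshold can miss real variants and a loose one can admit minority alleles. However, fixed substitutions at well-covered sites normally read at roughly 98 to 100%, and Illumina error is far too small to pull them below 90%. Substantial contamination or mixed infection could do so in an occasional sample, but the call would then usually become missing rather than absent, which VERSO can accommodate. Conversely, a little cross-contamination will not push other samples above 90%. Your cutoffs would matter for variants near the boundaries, and these are far from them.

Amplicon sequencing can also lose sites through primer mismatches, or mask them with untrimmed primer sequence. Yet your sites are well covered and the substitutions read as fixed, and even a sporadic failure at one leaves two other markers. Because the changes are unique to this lineage, recurrence elsewhere will not draw unrelated samples into it either.

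You should see those roughly 580 samples together in a single clade, descending from a branch defined by the three substitutions. If the three always occur together, their order along that branch cannot be resolved, and any order displayed is arbitrary. Samples with the same retained variants will share a genotype node, appearing as a cluster or polytomy, with subclades only where additional variants pass the 3% filter. Rarer private mutations will not separate them, so sharing a node indicates a common lineage and does not imply identical genomes or direct transmission.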